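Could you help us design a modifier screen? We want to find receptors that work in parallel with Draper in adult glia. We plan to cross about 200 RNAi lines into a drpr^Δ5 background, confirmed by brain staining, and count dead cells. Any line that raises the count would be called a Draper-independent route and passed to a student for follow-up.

Validate the background first, because calling a hit Draper-independent assumes that no Draper is working. Despite negative staining, Δ5 heads yield bands matching the short isoforms, though they haven't been shown to be active Draper. The drpr^CR1 frameshift also retains short forms.

Blot heads beside wild type, using 5D14 at 1:500. Next, count dead cells in wild type, homozygous Δ5, and Δ5 over a deficiency spanning draper. If the last group is worse, suspect residual function. Then delete the coding region, confirm protein loss, score the new line and build your screen on it.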